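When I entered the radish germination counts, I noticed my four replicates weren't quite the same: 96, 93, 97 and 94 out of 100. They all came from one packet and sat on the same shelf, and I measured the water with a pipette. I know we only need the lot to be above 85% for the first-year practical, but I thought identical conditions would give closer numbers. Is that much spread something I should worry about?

No, that spread is entirely normal. Your replicates average 95%, comfortably above the 85% you need.

Even under identical conditions, each set of 100 gets a slightly different number of dud seeds by chance. At 95% germination, that alone gives a standard deviation of about two seeds, so most counts should fall between 91 and 99. Yours are well within that, and the 95% confidence interval for the lot is roughly 92 to 97%.

Enter the counts as they are and use the packet, keeping it sealed, cool and dry until the practical.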